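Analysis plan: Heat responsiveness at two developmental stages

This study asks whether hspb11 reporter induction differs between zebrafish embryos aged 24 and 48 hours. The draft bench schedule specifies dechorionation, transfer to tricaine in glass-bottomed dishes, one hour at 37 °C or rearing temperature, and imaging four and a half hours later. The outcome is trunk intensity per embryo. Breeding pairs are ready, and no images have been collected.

Tricaine precedes heating in this schedule, which could erase the response we intend to compare. Induction appears to require the increased muscle activity caused by warming, so our primary analysis will use embryos first immobilized at imaging.

At each age, we will cross temperature with anesthesia during that hour, allocate 20–30 embryos per combination, and record movement. We will calculate mean heated intensity over mean control intensity within each anesthetic condition. Only unanesthetized ratios will enter the age comparison. Anesthetized ratios near one will support, without proving, a requirement for activity.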